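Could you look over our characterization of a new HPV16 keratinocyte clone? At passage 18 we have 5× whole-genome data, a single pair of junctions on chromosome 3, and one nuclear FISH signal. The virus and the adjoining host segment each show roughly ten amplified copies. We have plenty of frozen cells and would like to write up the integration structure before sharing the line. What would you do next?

Thaw passage 18 and test whether all ten copies share one arrangement. Virus-only repeats can escape shallow junction calling, hide within one FISH signal and fit inside the error of your depth estimates.

1. Blot single-cutter digests with a viral probe. Junction bands represent alternating virus-host repeats, so multiply their signal fraction by ten.
2. If a 7.9 kb band appears, use a noncutting enzyme to distinguish episomes from integrated tandems.
3. Run fiber-FISH with distinct viral and flanking colors, classifying about a hundred virus-positive fibers, flanked or not.

Then describe each arrangement separately.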